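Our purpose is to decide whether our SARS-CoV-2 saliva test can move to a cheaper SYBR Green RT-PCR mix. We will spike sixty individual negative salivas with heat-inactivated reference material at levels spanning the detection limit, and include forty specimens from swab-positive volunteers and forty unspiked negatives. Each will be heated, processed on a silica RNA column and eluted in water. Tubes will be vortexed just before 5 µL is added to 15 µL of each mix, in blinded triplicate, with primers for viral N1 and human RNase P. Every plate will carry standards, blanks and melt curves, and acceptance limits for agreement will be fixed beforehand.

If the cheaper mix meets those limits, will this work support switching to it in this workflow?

SYBR Green reports any double-stranded DNA, so primer dimers or products amplified from human and oral bacterial material could look like a weak N1 signal. That would matter most near the detection limit, where cycle numbers are high. However, such products usually melt differently from the intended amplicon, and you have melt curves and blanks on every plate. Your forty unspiked salivas will also show whether real specimen background produces false calls.

A true positive could be lost if the cheaper enzymes tolerate inhibitors less well. Eluate makes up a quarter of each 20 µL reaction, so carryover would count, but the silica column removes most salivary inhibitors and water adds none. Vortexing just before pipetting means both mixes receive equivalent material, including anything that had settled. Any remaining sensitivity to inhibitors should appear as delayed or missed detection across sixty different salivas, with RNase P helping to flag gross failures.

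Heat-inactivated reference material might behave differently from virus shed by a patient. Here, though, every specimen is heated and extracted before it meets either mix, so both are being compared on purified RNA. The forty specimens from swab-positive volunteers test the real material directly. If some of those people have no detectable virus in their saliva, both mixes will miss them alike, which does not bias the comparison.

Finally, agreement could look flattering if all the positives were strong, or poor if a few copies happened to land in one well and not another. Your spikes span the detection limit, where a weaker mix would show itself, and triplicates help separate random dropout from consistent loss. Blinding and limits fixed beforehand keep borderline calls from drifting in the cheaper mix's favour.

Yes, I am confident that meeting those limits would support switching to the cheaper mix in this workflow. The comparison uses your actual specimen type and processing, and it challenges the mix where failure is most likely. Go ahead as planned.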